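Why might working machinery produce so little? Fly cells making extra Hedgehog, a signalling protein, consume cholesterol as the protein matures. They depend on their medium for it, and when it runs low, unfinished protein accumulates inside and secretion looks feeble.

Similarly, isolated mouse muscle stretched in simple nutrient buffer can switch on growth signals without measurably making more protein. Complete medium allows both responses, possibly through an unidentified nutrient. Each preparation has an ability that its surroundings conceal.

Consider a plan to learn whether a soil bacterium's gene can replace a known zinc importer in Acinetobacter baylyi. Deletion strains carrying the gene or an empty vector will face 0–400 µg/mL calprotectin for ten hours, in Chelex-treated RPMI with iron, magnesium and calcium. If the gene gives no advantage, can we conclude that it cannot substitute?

Again, function is judged by output on a restricted diet, where repairing one process achieves little if another lacks supplies. The introduced transporter is the machinery, and manganese, which calprotectin also sequesters, is the counterpart of cholesterol. Both strains may starve for it, making a functional replacement look inactive.

Withhold that conclusion until zinc alone limits growth. Run the main titration with 25 µM manganese and no added zinc, including a strain carrying the native gene. Masking is not seen consistently across laboratories, so confirm that this strain outgrows the empty-vector control, and that 25 µM zinc rescues the latter, before judging the foreign gene.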